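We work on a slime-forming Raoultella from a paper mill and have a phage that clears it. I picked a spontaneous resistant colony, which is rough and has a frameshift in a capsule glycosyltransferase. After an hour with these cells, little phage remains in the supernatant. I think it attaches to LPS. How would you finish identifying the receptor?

Phage can disappear this way when a capsule mutation leaves long sugar chains behind, even though colonies look rough. I would examine that before assigning LPS.

1. Obtain a second mutant affecting another capsule gene.
2. Titre unbound phage after 10 and 60 minutes, using equal cell numbers and cell-free blanks.
3. Electrophorese polysaccharide extracts with alcian blue staining, and silver-stain LPS separately.

If a mutant lacking long chains keeps its LPS but barely binds, LPS alone is probably insufficient. The Klebsiella precedent is uneven, so confirm the pattern in Raoultella.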